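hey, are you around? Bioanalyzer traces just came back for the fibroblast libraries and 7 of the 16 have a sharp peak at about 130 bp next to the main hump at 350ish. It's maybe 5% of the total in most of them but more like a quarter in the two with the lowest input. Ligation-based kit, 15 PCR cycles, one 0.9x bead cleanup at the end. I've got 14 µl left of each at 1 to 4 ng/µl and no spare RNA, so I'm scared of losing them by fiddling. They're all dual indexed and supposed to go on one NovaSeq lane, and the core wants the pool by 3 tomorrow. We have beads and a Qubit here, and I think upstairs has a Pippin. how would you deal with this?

That's almost certainly adapter dimer, and it's fixable. It clusters preferentially, so I'd pool first and clean the pool, which protects your weakest libraries.

1. Pool equimolar amounts using only the 350 bp peak's molarity. Take at most half of each library, leaving a backup.
2. Bring to at least 50 µl and do a 0.8x bead cleanup, with two fresh 80% ethanol washes. Don't overdry, and keep the supernatant.
3. Elute in 20 to 25 µl, then Qubit and rerun the Bioanalyzer, aiming for under about 0.5% dimer.
4. If the peak persists, repeat the beads. Keep the Pippin as a fallback, since recovery is often lower.

Do it today if possible, and check the core's minimum volume and concentration before pooling. Skip extra PCR, which amplifies dimer too.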